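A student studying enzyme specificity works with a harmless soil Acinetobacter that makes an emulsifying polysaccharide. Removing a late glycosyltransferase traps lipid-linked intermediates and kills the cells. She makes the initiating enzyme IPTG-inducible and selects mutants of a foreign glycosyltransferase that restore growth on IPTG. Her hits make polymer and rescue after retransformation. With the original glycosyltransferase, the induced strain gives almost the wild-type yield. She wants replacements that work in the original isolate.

**1. Does the nearly normal yield imply that nearly all her hits will work there?**

No. It describes cells with an efficient enzyme and does not measure the added strain that native initiation would put on a feeble one. Newly acquired activities may sit just above the survival threshold, so she should be prepared to lose most hits.

**2. Which experiment settles the matter?**

She leaves initiation under native control and adds an inducible copy of the original glycosyltransferase elsewhere. With that copy on, she substitutes each variant at the original locus, retaining its promoter and ribosome-binding site. She plates serial dilutions with and without inducer, using the original and unmutated foreign enzymes as controls. An uninduced-to-induced count ratio near one, with good colony size, indicates rescue. She then deletes the inducible copy to rule out leakiness and verifies polymer production.

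**3. Could she estimate the outcome instead?**

She could not do so reliably, because evidence on transfer rates is sparse. Low polymer per cell mass, small colonies and misshapen cells are warnings, but each variant needs its own test.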